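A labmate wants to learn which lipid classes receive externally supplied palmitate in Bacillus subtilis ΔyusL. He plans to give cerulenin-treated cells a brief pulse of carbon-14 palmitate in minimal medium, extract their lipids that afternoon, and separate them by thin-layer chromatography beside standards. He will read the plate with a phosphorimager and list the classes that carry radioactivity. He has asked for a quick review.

A brief pulse suits this question. Lengthy feeding matters when the membrane must consist of supplied chains alone. For this strain in heavy-water minimal medium, removing native chains and adapting the cells reportedly takes five to eight 1:20 passages, with GC/MS and steady growth deciding the endpoint.

His detector sees only radioactivity, so native chains produce no signal however many remain. Any unincorporated palmitate can be identified from its position on the plate. Extra passages would add nothing to his list, and he should run the pulse and extraction as planned.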